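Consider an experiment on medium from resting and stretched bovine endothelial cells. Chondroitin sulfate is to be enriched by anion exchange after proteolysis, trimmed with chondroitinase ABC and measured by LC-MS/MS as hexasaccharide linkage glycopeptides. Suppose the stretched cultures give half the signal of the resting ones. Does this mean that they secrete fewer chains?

That conclusion is premature, because chains with longer remnants go uncounted. In preparations from rat insulinoma medium, co-purified nucleic acids can inhibit the lyase and leave chiefly octasaccharides. Endothelial samples may share this problem.

Search the data again for six to fourteen sugars, including sulfated and sialylated species, and sum the intensities by length. If longer forms are substantial or the signal remains poor, treat fresh aliquots with benzonase, heat-inactivate, and wash three times with water on a 10 kDa filter before adding lyase. Judge secretion only when both groups are comparably digested.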